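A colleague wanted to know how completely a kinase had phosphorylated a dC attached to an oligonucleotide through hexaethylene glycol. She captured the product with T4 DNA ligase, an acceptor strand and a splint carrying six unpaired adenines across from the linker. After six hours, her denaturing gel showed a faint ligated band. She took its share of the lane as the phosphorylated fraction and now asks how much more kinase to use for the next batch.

The gel cannot yet tell her that, because this splint would capture little even after complete phosphorylation. The linker typically spans about 19 Å, while six stacked adenines span about 29 Å and probably hold the junction out of reach. Thymidines can loop out, so six of them should give tens of times more product. Better still, she should use two thymidines, which match the linker's span. She should then ligate a fully phosphorylated standard alongside her sample and divide her ligated fraction by the standard's before changing the kinase dose.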